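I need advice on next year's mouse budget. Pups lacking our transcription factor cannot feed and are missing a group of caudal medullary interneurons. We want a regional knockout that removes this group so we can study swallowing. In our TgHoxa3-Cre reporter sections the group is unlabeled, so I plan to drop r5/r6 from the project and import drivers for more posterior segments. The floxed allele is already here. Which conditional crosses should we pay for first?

Fund MafB-Cre first, because your sections have not eliminated r6. TgHoxa3-Cre reaches r5 and rostral r6 only, while MafB-Cre also takes in caudal r6. Neurons born there would escape both labeling and deletion with your current line, and you could spend the year targeting the wrong segments.

Put MafB-Cre, TgHoxa3-Cre and Egr2-Cre on the same reporter in separate crosses. At about E11.5, measure their caudal limits against the Egr2-Cre r5 stripe. This check matters because evidence for the boundary is sparse and your strain may differ. Then score the labeled fraction of your interneurons in each animal.

A group marked by all three comes from r5, and one marked by all except Egr2-Cre comes from rostral r6. MafB-Cre labeling alone suggests caudal r6, once you have excluded late Cre expression in the neurons.

In that last case, cross your floxed allele to MafB-Cre, with TgHoxa3-Cre as a comparison expected to spare the group. Plan for possible death at birth. Buy posterior drivers if MafB-Cre, with coverage confirmed, also leaves the group unlabeled.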